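A microbiologist would naturally assume that a nearly full-length draft genome contains nearly all its transfer RNA genes. With short unpaired reads, it may lack half. These genes cluster in repeats longer than a read, which break the assembly and fall out whole, however deeply the genome is sequenced.

An RNA engineer might similarly trust Capture-SELEX to find the strongest ligand-controlled switch. Candidates must first pair with a tethered strand, however, and those whose folds hide the pairing site are rinsed off. Selection on a ligand-coated column can retain them. Each procedure delivers a convincing product while excluding particular sequences, so absences need a second route of detection.

Exercise.

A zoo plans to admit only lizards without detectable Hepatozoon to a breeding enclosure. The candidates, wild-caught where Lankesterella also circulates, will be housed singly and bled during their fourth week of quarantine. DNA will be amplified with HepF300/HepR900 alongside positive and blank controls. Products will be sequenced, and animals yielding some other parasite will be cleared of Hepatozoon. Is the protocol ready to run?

Solution. The clearance rule treats one recovered sequence as a complete account of the sample. The PCR stands where assembly and tethering stood, and the clean trace is the convincing product. Should Hepatozoon be the disadvantaged sequence, a carrier of two parasites would be admitted. Unlike the missing genes, it is lost through competition, so a control containing it alone gives no warning.

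HepF300/HepR900 do in fact favour eimeriorinids, including Lankesterella, in mixed infections, even though they were designed for Hepatozoon. The rule must change before screening begins. Keep any animal with an eimeriorinid read in quarantine, with its Hepatozoon status undetermined, and retest using hemogregarine-specific HEMO primers or melt-curve qPCR. Gamonts on a smear establish hemogregarine infection, but an empty smear can miss a light one. Only a negative independent molecular test justifies "not detected".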